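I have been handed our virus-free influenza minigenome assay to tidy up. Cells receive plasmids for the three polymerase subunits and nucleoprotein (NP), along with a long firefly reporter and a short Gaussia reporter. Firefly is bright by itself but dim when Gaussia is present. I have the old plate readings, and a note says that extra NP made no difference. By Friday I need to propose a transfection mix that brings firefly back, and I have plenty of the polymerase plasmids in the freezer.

That extra NP was tested only at the old polymerase dose. It tells me nothing about whether NP will suffice once polymerase rises. Polymerase alone could lower both signals, especially firefly, even while the normalised ratio improves. My first candidate will therefore raise all four plasmids in proportion.

I need four conditions at equal total DNA: baseline, extra NP, extra polymerase and both. Each gets firefly alone, Gaussia alone and the pair.

For output, I will divide every raw reading by its matching baseline. For balance, I will calculate R = (F together / G together) / (F alone / G alone), with F and G being firefly and Gaussia in the same condition. Firefly alone can fall and push R upwards, so I will report rescue only if raw firefly rises in the paired wells.

I should not promise a fold gain. This pattern comes from one system, and NP shortage is an unproven explanation. A replicated pilot will give me numbers and show whether firefly sinks too near background for R to be trusted.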